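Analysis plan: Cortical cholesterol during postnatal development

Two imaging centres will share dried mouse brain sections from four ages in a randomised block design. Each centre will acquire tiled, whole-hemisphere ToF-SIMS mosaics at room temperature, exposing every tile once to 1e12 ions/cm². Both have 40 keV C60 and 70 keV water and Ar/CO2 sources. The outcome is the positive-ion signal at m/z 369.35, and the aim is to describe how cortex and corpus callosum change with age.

Water clusters will be the starting beam, because Ar/CO2 can nearly lose grey matter, as can C60 in some laboratories. Low fragmentation will not decide selection, since counts also depend on ejection and ionisation, and C60 should outperform the gentler Ar/CO2 here. Because supporting evidence is limited, each centre will compare beams on surplus sections at matched dose, averaging counts / (dose × area) across about five fields per region. Both will adopt one beam that clearly detects cortex. Pure films and negative-mode data, which favour water, will not substitute for this check.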